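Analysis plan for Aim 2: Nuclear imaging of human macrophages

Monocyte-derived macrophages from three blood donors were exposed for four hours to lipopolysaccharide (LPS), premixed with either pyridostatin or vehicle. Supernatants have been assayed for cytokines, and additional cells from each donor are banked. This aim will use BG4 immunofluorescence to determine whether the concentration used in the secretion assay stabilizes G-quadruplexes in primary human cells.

The premixing matters, because it delivers LPS at the same moment as the ligand. On that schedule, macrophages can lose essentially the entire BG4 increase while cytokine inhibition persists. The secretion assay's groups are therefore unsuitable as the primary test.

The primary contrast will be pyridostatin against vehicle, both without LPS, at the original concentration for four hours. Viability at that concentration will first be verified in the presence of LPS. Each donor will be processed independently and will contribute one value:

R = mean BG4 intensity per nucleus with pyridostatin / mean BG4 intensity per nucleus with vehicle.

We will regard R above one in every donor as support for stabilization.

LPS alone and the premixed combination will form a secondary contrast. These arms will check whether the interaction, for which evidence is limited to one murine line, extends to human cells. An unchanged signal there will not overturn a positive primary result. Equally, the primary result will not be presented as proof that quadruplexes persist during stimulation or mediate changes in secretion.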